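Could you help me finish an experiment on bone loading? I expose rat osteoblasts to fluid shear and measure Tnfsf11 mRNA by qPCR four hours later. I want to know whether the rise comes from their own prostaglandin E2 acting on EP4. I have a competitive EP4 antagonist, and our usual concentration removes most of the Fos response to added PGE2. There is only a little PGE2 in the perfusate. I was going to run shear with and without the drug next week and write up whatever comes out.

An unchanged Tnfsf11 level from that run could lead you to reject EP4 wrongly. Tnfsf11 may need far less PGE2 than Fos does, in which case a trace of signaling would sustain it. Low perfusate levels are inconclusive for the same reason.

1. Build PGE2 dose-response curves for both genes at your harvest time, extending down to where Tnfsf11 stops responding.
2. Estimate the effective ligand as L/(1 + B/K), where L is the PGE2 concentration, B is the antagonist concentration and K is its dissociation constant. This must land near the foot of the Tnfsf11 curve.
3. Most importantly, titrate the drug against enough PGE2 to induce Tnfsf11 fully and cover plausible exposure at the cell surface. Adopt a nontoxic dose that brings Tnfsf11 close to baseline.
4. Run static, sheared and PGE2-treated cultures, each with and without drug.
5. Cross-check by knocking down PGE2 synthesis, remembering that partial depletion may leave enough to saturate the gene.

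A negative shear result counts against EP4 only if the drug blocked PGE2-induced Tnfsf11 in the same run. Otherwise, report the question as unresolved.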